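A drug screen against Theileria is meant to find compounds that deplete this parasite inside white blood cells. Because infection drives the cells to multiply, host growth is a tempting substitute measurement. Yet a compound can cut parasite numbers while growth continues, possibly because the survivors suffice to sustain it.

Screens for enlargement signalling in stem-cell-derived human heart cells have a similar gap. A compound can switch on the marker genes without increasing cell area, possibly because the cells are flat and immature. Judged by size, it looks inert.

In each, a real event is overlooked because its expected sequel never comes.

**Exercise**

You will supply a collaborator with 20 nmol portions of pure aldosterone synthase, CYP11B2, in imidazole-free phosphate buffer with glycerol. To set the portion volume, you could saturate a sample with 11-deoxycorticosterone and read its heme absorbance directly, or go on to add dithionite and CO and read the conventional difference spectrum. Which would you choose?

**Solution**

The second route relies on a sequel, reduction followed by CO binding. Folded enzyme that stays ferric is overlooked like the heart cell that signals without growing. Dithionite leaves part of CYP11B1 unreduced despite saturating substrate, and reduction of CYP11B2 is incomplete too. Your tubes would hold more than their labels said, inflating your collaborator's turnover numbers.

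Choose the direct reading. Add 400 µM steroid to about 1 µM enzyme, and confirm that the peak moves cleanly to about 392 nm and that more steroid changes nothing. With a 1 cm path, stock concentration in µM is A393 × dilution factor / 0.096.

This can include inactive heme, so a cross-check is useful, and here the failing step may itself be repairable. For CYP11B1, 5 mM Cymal-5 in place of substrate permits complete formation of the reduced CO complex. Test it on CYP11B2 using absolute spectra. If a 392 nm peak persists, treat the CO result as a minimum and label the tubes from A393.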